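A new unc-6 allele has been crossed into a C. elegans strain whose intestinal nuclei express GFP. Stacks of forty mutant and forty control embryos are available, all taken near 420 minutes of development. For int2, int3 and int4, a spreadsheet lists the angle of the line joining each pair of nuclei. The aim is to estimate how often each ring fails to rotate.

Reimage with intestinal and general membrane reporters in different colours, and score the boundaries between cells. The reason follows from the geometry.

In cross-section, a ring begins as left and right halves meeting at two boundaries. One faces the ventral neurons, and the other faces the hypodermis between the dorsal muscles. These landmarks define the midline.

Turning the ring carries its nuclei along, but each nucleus can also move within its cell. Measured around the lumen:

nuclear displacement = cell rotation + displacement within the cell.

One measurement cannot separate two unknowns. Even with zero rotation, the last term can put nuclei dorsal and ventral, making nearly universal failure appear slight. Its per-ring frequency is unknown, so no correction factor can repair the spreadsheet.

Boundaries define the cells directly, although one edge can shift alone. Therefore, in transverse reslices, require both to move the same way until the cells are centred dorsally and ventrally.

Finally, opposite turns give the same final shape. Track the original right cell about every eight minutes from before 340 minutes. Normally it goes dorsally.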